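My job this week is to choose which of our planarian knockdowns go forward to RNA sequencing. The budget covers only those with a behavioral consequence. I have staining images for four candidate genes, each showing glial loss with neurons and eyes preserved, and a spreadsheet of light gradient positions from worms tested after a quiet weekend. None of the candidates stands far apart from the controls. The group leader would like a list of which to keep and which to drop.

Before dropping anything, I must compare phototaxis before and after sustained stimulation. Worms short of glia can pass when rested and struggle after prolonged activity, so choosing from this spreadsheet could discard the very genes we want.

For each candidate and its controls, I will collect a fresh five-minute baseline from the arena midpoint. Next come 20 minutes at 50 to 100 rpm on the orbital shaker, lit directly by an LED from 25 to 30 centimeters, with equal volumes and steady temperature. Staggering the dishes will let me retest each without a pause. This procedure has had little validation, so I will first make sure spare controls withstand it.

I will log positions each minute, with dark scored high and stragglers retained. The shortlist will depend on (candidate after − candidate before) − (control after − control before), adjusted for batch and repeated measures. Convincingly negative candidates go forward once I have confirmed their glial loss. I will note that weak effects may reflect partial depletion and that strong ones could involve other tissues.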